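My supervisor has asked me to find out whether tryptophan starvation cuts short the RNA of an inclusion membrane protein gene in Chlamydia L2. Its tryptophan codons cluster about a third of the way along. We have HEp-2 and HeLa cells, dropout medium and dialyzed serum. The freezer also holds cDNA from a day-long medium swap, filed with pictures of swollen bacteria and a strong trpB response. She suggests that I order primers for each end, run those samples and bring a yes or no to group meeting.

A culture can look thoroughly starved and still show no transcript polarity. Dropout medium can raise trpRBA around 100-fold and push Chlamydia into persistence while ytgCR, a gene capable of responding, keeps its usual 3′:5′ ratio. Perhaps leftover host tryptophan keeps enough tRNA charged, though that is an inference. The freezer samples might give me a yes, but their pictures and trpB values cannot support a no.

So I need fresh infections. I will give HeLa cells 120 µM indolmycin from hour 8 to hour 28, in dropout medium so that tryptophan does not compete. Parallel wells get complete medium or dropout medium with vehicle. For confirmation I will use HEp-2 cells with and without interferon-gamma, starting at 0.5 ng/mL and adjusting dose and timing.

Next I need proof that these cultures can show polarity. I will require ytgD:ytgA to drop against matched controls. A low value alone means nothing, because ytgD normally sits at least fivefold lower. Even if medium alone moves that ratio, indolmycin stays in, since an operon-wide response need not extend to sites within a gene.

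Then I will put amplicons on either side of my cluster, verify 95–105% efficiency, and compare 2^(Ct5′ − Ct3′) between conditions. Similarly spaced pairs in tryptophan-free groEL_1 and in ompA, whose tryptophans are scattered, will test specificity. Long exposure may affect ompA, so I will pilot for the earliest harvest that shifts the positive control.

If my gene responds, I can probe Rho with 25 µg/mL bicyclomycin for the last four hours, using ytgD:ytgA recovery to show that the drug acted. Failed rescue would not exclude termination. Ratios cannot distinguish termination from decay, and blaming the cluster would take mutations.

At group meeting I will explain that the case for harsher treatment rests on one gene, with no known severity threshold. My side-by-side arms will test it for ours.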